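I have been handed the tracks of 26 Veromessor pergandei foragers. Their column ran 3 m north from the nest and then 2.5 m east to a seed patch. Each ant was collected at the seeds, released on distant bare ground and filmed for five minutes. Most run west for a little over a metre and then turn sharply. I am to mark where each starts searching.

I can't mark that turn yet. Home was west and then south, and an ant can switch legs without pheromone or familiar scenery. The short run doesn't exclude this, since the switch can come just 40–80% of the way to the corner. I'll measure each following segment from its own start, run a Rayleigh test across ants, and see whether the mean's 95% confidence interval includes south. Southward clustering supports retracing, so I would test the next segment too. My mark belongs where headings scatter, bearing in mind that small samples can hide direction.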